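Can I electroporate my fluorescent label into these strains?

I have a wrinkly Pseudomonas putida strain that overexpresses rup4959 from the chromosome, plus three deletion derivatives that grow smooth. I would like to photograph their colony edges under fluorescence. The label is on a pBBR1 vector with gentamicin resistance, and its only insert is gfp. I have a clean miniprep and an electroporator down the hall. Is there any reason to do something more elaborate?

Best answer: Go ahead and electroporate.

Delivery becomes a concern when rup4959, a diguanylate cyclase gene, is carried on the pBBR1 plasmid itself. Such constructs have reportedly rearranged after electroporation while staying intact after conjugation, although that is one laboratory's qualitative observation. A damaged copy can still confer resistance without raising c-di-GMP, so the colony looks smooth and the deletion gets the blame. In that situation you would use triparental mating, score at least 50 exconjugants, and verify, cure and reintroduce the plasmid in smooth strains.

Your only insert is gfp. The cyclase gene is already in the chromosome, and your strains had their morphologies before any labelling. This is an ordinary plasmid transfer, so a donor and helper would add work for little benefit.

Wash the cells in 300 mM sucrose, add the DNA, and pulse with your usual Pseudomonas settings. Let them recover in LB at 30°C for one to two hours, then plate on gentamicin alongside a no-DNA control. Restreak a few colonies, confirm that they fluoresce, and take your photographs.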